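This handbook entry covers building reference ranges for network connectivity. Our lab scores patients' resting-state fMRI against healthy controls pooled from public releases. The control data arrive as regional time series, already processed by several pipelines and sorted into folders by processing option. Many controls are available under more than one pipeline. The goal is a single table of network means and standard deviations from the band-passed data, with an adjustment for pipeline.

Establish what was done to the files before estimating any adjustment. Pooling by folder name can mix filtered and unfiltered data, shifting or widening the ranges. In ABIDE, for instance, the filtered label holds for three pipelines, but NIAK's two variants are the same.

1. Download both filter variants for the same people and atlas, and find each person's largest absolute difference between them. A zero exposes an option that had no effect, which documentation will not reveal.

2. Plot power spectra with the correct repetition time for each site, because identical files could be both filtered or both unfiltered. Judge by attenuation above the upper cutoff, usually 0.1 Hz, since drift removal also reduces slow fluctuations.

3. Pass all verified unfiltered series, including the patients', through one filter. Scores are only comparable when they describe the same band.

4. Calculate z = arctanh(r) and each person's pipeline gap per network, before and after matching. The change measures the mismatch's contribution. Expect a few hundredths in z, but use your own estimate, as evidence for that size is limited.

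5. If you model edges across variants, include pipeline, filter, atlas and their interactions, with random intercepts for site and subject within site. Refit without any pipeline that has duplicate variants, because duplicates weaken the filter effect and create a false interaction.

6. On a fixed atlas, subtract mean between-network from mean within-network correlation. If little contrast remains, inspect region ordering and alignment before pooling. A missing filter should blur networks only slightly.

7. Build the table from the matched series, adjusting for the surviving pipeline gap. Record any verified mismatch first, and list other causes as untested until they have been varied separately.

Repeat this for each release, since a fault in one does not show that the software always behaves that way.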